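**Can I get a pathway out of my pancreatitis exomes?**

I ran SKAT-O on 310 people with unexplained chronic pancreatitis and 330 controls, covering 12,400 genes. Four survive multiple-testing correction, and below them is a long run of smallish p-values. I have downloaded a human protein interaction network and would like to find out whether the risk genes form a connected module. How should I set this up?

Use HotNet2, and expect to give heat to just 20 genes.

Sort your p-values in increasing order. For rank i, the q-value is the lowest 12,400 × p(j)/j among ranks j ≥ i. Select genes in your network with q < 0.5 (yes, one half). If you get fewer than 20, which is typical, select the network's top 20 by p-value. Score these as −log p and all remaining genes as zero.

List length matters because HotNet2 behaves like a sieve and seldom recovers anything you left cold. Your four hits alone would sacrifice sensitivity, if the program ran at all. Loading 50 or 100 lets chance neighbors cluster, and false members can outnumber true ones. Also skip the local false discovery rate inflection used for common variants, which is unreliable here.

Publish all four δ edge-threshold outputs, noting shared genes, and check each member individually. Mention isolated hits separately. The floor of 20 comes from simulation and is not a proven optimum, so consider repeating the full analysis with permuted labels to see what chance produces.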